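In computed perylenediimide dimers slipped about 3.2 Å along the long axis and 0.4 Å along the short axis, trimming phenylethyl side chains to hydrogen or methyl caps lowers the singlet fission coupling by about 40% while barely changing excitation energies. This coupling links the excited singlet to a pair of triplets. Validating a trimmed model by its excitation energies, or by agreement between hydrogen and methyl caps, therefore misses the error.

The likely explanation is contact between side-chain hydrogens and the neighbour's π core.

For this packing, keep at least an ethyl group on each imide nitrogen. That brings the coupling within about a tenth of the full chain's value. Ethyl's accuracy as a stand-in elsewhere isn't established.

No uniform correction works. At a long-axis slip near 2.7 Å and the same short-axis slip, ethyl lowers the coupling by about a quarter relative to hydrogen. Switching from hydrogen to ethyl reverses the coupling order of these two packings. With much shorter long-axis or larger short-axis slips, that switch changes couplings by roughly 10 meV or less, which can still halve a weak coupling.

Check your cap as follows.

1. Start with the dimer that matters most to your conclusion, favouring slips like the first two above. Build capped and full-chain versions at identical slips and spacing, preparing the monomers as you will for the final calculations.
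2. Compute both couplings at one affordable level. A workable recipe is nonorthogonal configuration interaction using CASSCF(8,8) ground, excited singlet, triplet, cation and anion monomer states, with charge-transfer configurations mixed into both the singlet and the triplet pair.
3. If the couplings agree within the accuracy you need, keep the cap for that packing. Otherwise, try ethyl first, oriented as in the crystal, and lengthen it until they agree. Then check the other packings you are comparing, and rank only those whose differences exceed the trimming error.
4. For quantitative rates, also compare the fission energy ΔE, the triplet-pair energy minus the singlet energy. With coupling V and relative rates estimated as V² exp(−ΔE/2kT), a rise of several hundredths of an electronvolt can cancel a nearly doubled coupling at room temperature.

Hydrogen caps are adequate for monomer excitation energies of N-alkyl perylenediimides and for coarse screening of slips, where hydrogen and ethyl pick the same fastest and slowest packings. Methyl is right when the real compound is N-methyl.

The effect isn't established for branched chains, directly attached aryl groups, core substituents, other chromophores, other coupling methods, or charge and triplet transfer. In those cases, run the full-chain comparison before trusting a trimmed coupling.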